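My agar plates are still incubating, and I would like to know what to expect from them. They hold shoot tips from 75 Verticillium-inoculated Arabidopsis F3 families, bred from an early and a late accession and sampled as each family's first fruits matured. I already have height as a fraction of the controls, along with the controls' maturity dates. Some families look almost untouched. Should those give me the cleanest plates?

They may well give you the most fungus. Slow families can lose more height yet be less colonised, so development time can link the traits even if their loci differ. Once the plates are scored, correlate control days to maturity with relative height, then with colonisation, and multiply the two coefficients. That product is the correlation expected from timing alone. Two moderately negative values give roughly +0.3, a loose tendency for healthier-looking families to be more colonised. This direction is not established for every cross, so check both signs, and judge fungal spread from the plates.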